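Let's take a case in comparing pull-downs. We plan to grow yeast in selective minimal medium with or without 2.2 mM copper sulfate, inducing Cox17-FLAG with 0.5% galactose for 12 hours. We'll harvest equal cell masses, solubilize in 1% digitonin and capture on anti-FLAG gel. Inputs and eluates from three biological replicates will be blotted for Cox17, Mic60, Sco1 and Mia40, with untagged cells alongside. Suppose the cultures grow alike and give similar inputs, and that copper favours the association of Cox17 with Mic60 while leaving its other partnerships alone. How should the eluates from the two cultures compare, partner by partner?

The anti-FLAG gel captures Cox17, and digitonin is mild enough for associated proteins to come with it. Each partner's band therefore reflects how much bait we recover, how much partner is available and how readily the two associate. We might wonder whether 2.2 mM copper would sicken the cells or shift protein levels, changing recovery without changing binding. However, the cultures grow alike and the inputs are similar for the very proteins we are comparing, so that explanation has little room here.

We should see about equal amounts of Cox17-FLAG in the two eluates. Mic60 should be stronger in the eluate from copper-treated cells, giving a higher Mic60-to-Cox17 ratio across the three replicates, although we cannot predict by how much. Sco1 should be recovered about equally from both cultures, as should Mia40, so their ratios to the bait stay unchanged. The untagged eluates should contain no Cox17-FLAG and little or none of the three partners. Copper's effect will appear as a selective gain of Mic60 against otherwise matching lanes.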